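Keeping a stable yeast culture running until equipment is free seems harmless to most bioprocess workers. However, extra days in slow continuous culture can reduce its viability and yield when growth is later nearly stopped. The cause has not been identified.

Haemophilus bacteria also carry a hidden past. After a low-heme starter culture, sensitive strains grow normally at first in depleted medium, yet yield erratic RNA, probably as their reserves fail. Both cultures look fit for use while their preparation is already shaping the outcome.

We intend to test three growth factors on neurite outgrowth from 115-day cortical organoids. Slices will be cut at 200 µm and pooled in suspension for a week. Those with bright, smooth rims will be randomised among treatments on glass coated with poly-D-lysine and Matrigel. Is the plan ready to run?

The plan trusts appearance after a holding period, although living material can change without looking worse. The week afloat matches the extended yeast culture, and a bright rim offers the same false comfort as normal bacterial growth. Slices floated this long can fail to attach, possibly through healing of the cut surface. Randomising would merely spread the losses across treatments.

The remedy here is to remove the wait, as no richer medium is known to compensate. Hold the organoids intact, then cut, pool and plate in one session, with 1–3 hours for recovery. Accept the necrosis that earlier slicing might have prevented, because dead centres tend to drop away and leave rings that attach and sprout.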